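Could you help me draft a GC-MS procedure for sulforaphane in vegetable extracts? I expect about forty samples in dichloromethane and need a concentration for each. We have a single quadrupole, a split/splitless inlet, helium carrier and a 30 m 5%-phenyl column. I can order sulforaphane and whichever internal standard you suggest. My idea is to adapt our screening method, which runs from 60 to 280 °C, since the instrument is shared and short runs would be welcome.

The change that matters most is to stop the oven at 150 °C until sulforaphane is out. A hotter column converts it to 3-butenyl isothiocyanate (3-BITC), shrinking the peak and putting a broad hump in front of it. A cool inlet and transfer line don't prevent this. It is known from standards on one instrument with a 60 m column and may not affect every system. The loss on 30 m, or in extracts, is unsettled, so I would plan as follows.

1. Program 60 °C for 1 minute, then 10 °C/min to 150 °C, and hold for 14 minutes. Confirm with a standard that the whole peak elutes during the hold, and extend it if necessary. Bake out afterward.

2. Run the inlet at 225 °C with a 20:1 split. Expect less than 1% breakdown there, whereas splitless injection costs about a fifth. If sensitivity forces you to go splitless, cool the inlet to 150 °C and keep the oven hold, accepting that deposits may collect on the column.

3. Leave the transfer line at 250–290 °C. That range works, though it hasn't been shown to beat a cooler setting.

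4. Add the same concentration of 2,6-dimethylphenyl isothiocyanate to calibrants and samples. Read concentrations from a curve of sulforaphane area divided by internal standard area.

5. If you want your screening ramp back, first inject sulforaphane at your working concentration, with internal standard, three times under each oven program. Change nothing else. Look for the 3-BITC hump at m/z 113 and compare the area ratios.

6. Keep the hold if it removes a hump or raises the ratio. The ramp is acceptable if neither program gives a hump and the ratios agree within repeatability.

Active sites or contamination might contribute to breakdown. That comparison won't tell you whether they do, but the hold works either way. Book enough time to run all forty with it, and shorten the booking only if your ramp passes.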